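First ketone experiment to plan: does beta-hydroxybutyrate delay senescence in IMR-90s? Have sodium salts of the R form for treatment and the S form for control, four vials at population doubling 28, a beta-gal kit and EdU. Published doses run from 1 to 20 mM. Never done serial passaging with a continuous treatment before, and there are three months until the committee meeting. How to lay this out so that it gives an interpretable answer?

I'd run one dose through serial passage, with cumulative population doublings as the primary outcome. IMR-90s often senesce around doubling 50 to 60, so you may have diverging curves by the meeting without final arrest.

- Use the first two weeks to expand one vial, bank cells and test 1, 2.5, 5, 10 and 20 mM for five days. Choose 5 mM unless it slows growth.
- Compare R, S, matched sodium chloride and untreated cells. The S form shares some signaling effects with R, so it could hide a benefit as your only control.
- Start the other three vials separately, splitting each across all four arms. These twelve lineages give three replicates of one donor strain.
- Count every three or four days and reseed at 5,000 cells per square centimeter with fresh compound. As growth slows, passage weekly but keep feeding on schedule. Doublings gained equal log2 of harvested over seeded cells.
- Run a 24-hour EdU label and beta-gal at baseline and every three weeks, scoring blind. Use subconfluent wells, since crowding gives false beta-gal positives.

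Reserve one serum lot and freeze cells along the way. A real delay means more total doublings before arrest, since slower growth alone can postpone senescence.

For a finished result by the meeting, also test the same arms ten days after 10 Gy irradiation, which addresses damage-induced senescence.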